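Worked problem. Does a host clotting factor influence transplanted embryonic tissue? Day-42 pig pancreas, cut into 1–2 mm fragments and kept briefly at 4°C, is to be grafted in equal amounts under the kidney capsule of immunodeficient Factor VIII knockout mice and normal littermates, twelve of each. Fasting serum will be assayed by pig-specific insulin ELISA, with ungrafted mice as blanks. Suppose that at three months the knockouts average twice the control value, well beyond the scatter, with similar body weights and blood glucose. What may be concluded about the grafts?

Let's start with what the number contains. Pig insulin in serum reflects how many graft beta cells there are, how hard each is working, and how quickly the hormone is cleared. We want the first, so we need the other two to cancel between groups.

Could each cell simply be secreting more in the knockouts? To explain the whole result, output per cell would have to double, or clearance halve. But the mice are fasted littermates with similar glucose, so the grafts see much the same main stimulus. Normal glucose can conceal compensated insulin resistance, but body weights match, and Factor VIII deficiency has no obvious route to a metabolic change that large. A modest contribution is possible, while a twofold one is unlikely.

We might also ask whether haemophilic serum reads differently, since it clots slowly and may retain fibrin. That could disturb occasional wells, but it would hardly double a sandwich ELISA signal consistently. The ungrafted blanks cover background and cross-reaction with mouse insulin, and a shared calibration error cancels in the ratio.

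We can therefore conclude that grafts in Factor VIII-deficient hosts supply more insulin, most likely because they contain more functional beta-cell tissue, roughly twice as much. The host's Factor VIII status does influence the transplant. The assay doesn't distinguish better early survival from greater proliferation or differentiation, or show that Factor VIII acts directly on the tissue. Measuring graft volume and insulin-positive volume at harvest would confirm the size interpretation and show whether the whole graft enlarged.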